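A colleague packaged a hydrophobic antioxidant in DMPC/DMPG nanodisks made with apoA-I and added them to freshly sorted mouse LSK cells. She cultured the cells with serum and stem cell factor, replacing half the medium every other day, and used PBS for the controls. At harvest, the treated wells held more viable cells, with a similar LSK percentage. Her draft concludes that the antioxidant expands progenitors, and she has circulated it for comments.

Comparing a formulation with PBS is customary, but it assigns everything the particle does to the compound inside. Unloaded disks can themselves increase total cells and absolute LSK numbers under these conditions. HDL's reputation for suppressing progenitors offers no defense, as it may reflect reversal of cholesterol-driven proliferation. Nor would unchanged β-catenin clear the carrier, which can promote growth without that signal.

She should rerun the culture with PBS, unloaded disks and antioxidant disks. Both preparations need the same DMPC/DMPG ratio, lipid and apoA-I doses, and feeding times, with any residual detergent matched in the controls. Because the carrier finding comes from one laboratory and has no known mechanism, she should also titrate unloaded disks over the entire culture period.

For each well, she should report viable cells and viable cells multiplied by LSK fraction, since a steady percentage can conceal expansion. Unloaded over PBS then measures the carrier, and antioxidant over unloaded measures the added benefit, with comparisons paired across independent experiments. For now, her draft can claim only that the whole formulation increased cell numbers.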